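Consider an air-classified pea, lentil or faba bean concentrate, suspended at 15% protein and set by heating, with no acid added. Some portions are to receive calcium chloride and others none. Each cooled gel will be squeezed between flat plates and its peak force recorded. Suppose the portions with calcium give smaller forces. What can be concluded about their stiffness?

Peak compression force, or hardness, comes from large deformation, where voids concentrate stress. The storage modulus, G′, comes from a barely deformed gel. One can therefore fall without the other, and in these gels it does: calcium lowers hardness with no clear change in G′. It follows that stiffness needs its own measurement. Heat-set replicate portions of one batch with and without calcium, measure G′ within the linear strain range at one frequency, such as 1 rad/s, and inspect a cut face. Report lower hardness, and let G′ settle any statement about stiffness.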